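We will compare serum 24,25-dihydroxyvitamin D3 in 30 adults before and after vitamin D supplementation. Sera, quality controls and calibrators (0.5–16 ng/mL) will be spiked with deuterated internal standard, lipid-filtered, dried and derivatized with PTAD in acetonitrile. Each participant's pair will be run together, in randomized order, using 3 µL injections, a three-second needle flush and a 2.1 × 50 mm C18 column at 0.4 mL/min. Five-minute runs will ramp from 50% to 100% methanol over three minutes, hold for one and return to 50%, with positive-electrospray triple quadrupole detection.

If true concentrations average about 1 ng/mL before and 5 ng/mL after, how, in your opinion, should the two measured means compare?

The measured mean after supplementation should be about five times the baseline mean, roughly 5 versus 1 ng/mL.

Both values lie within the calibrated range, and PTAD derivatization improves ionization enough to make 1 ng/mL a reasonable target. The deuterated standard goes in before cleanup, so it corrects for extraction losses, incomplete derivatization and most ion suppression. Running each participant's samples together keeps drift from being mistaken for a treatment effect.

The short needle flush does make me consider carryover, since residue from a concentrated sample could raise the next low reading and shrink the apparent increase. However, the concentrations span too narrow a range for that to matter. Carryover on a working autosampler is typically around 0.1% or less. Even at a pessimistic 1%, a 5 ng/mL sample would add only 0.05 ng/mL to the next injection, and the top calibrator would add 0.16 ng/mL to the single injection following it. If every baseline sample followed a supplemented one, the ratio would still be about 4.8, and randomized order makes the effect smaller than that. The one-minute hold at 100% methanol also passes roughly three to four column volumes of strong solvent, which should clear this derivative.

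The method is suitable for the comparison as planned, and it should recover a mean paired increase close to 4 ng/mL.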